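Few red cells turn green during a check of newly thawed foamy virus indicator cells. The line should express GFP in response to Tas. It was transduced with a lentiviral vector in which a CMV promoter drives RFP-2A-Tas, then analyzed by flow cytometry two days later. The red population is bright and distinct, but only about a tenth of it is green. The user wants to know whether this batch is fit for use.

Treat this as a probable fault in the indicator or its detection. Low overlap can be normal during foamy virus infection when RFP has its own constitutive promoter and Tas must start from the weak viral internal promoter. Here, however, CMV drives both proteins from one reading frame. Bright red cells should be making Tas, and most should be green.

1. Check the green detector, compensation and gates against untransduced cells and single-color controls.
2. Apply the same vector to a trusted batch of the indicator line alongside the new one.
3. If only the trusted batch responds well, the new cells have probably lost or silenced their reporter, or become mixed with other cells. Thaw an earlier vial or isolate a responsive clone.
4. If neither responds, verify the vector's Tas insert and confirm that it matches the virus species from which the indicator promoter came.

Keep the batch out of infection assays until a clear majority of red cells turn green in this test.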